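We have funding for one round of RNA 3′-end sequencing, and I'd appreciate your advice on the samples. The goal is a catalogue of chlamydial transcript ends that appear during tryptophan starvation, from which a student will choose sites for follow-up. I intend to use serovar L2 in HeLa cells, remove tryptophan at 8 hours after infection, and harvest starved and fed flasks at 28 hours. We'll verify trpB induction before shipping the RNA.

Before spending the sequencing budget, confirm that your treatment causes downstream transcript loss. A rise in trpB won't establish that. Removing tryptophan induces it while leaving the ytgCR 3′:5′ ratio intact, even though indolmycin and interferon-gamma both reduce that ratio. Your catalogue could lack some of the ends you most want.

Keep your schedule and add parallel flasks containing tryptophan-free medium plus 120 µM indolmycin. Freeze most of the RNA from all three conditions, and use the rest for RT-qPCR of trpB and of two sites bracketing the triple tryptophan codons in ytgCR. Check ytgD:ytgA too, which should drop with the drug, and the ctl0174 ratio, which should hold. Don't treat ompA as a stable reference, because this regimen polarizes it.

Hold the shipment and troubleshoot if the ytgCR ratio falls in neither starved group. Should it fall in both, your original treatment captures this response. If withdrawal gives only trpB induction and indolmycin gives the fall, ship the indolmycin RNA with its matched controls and build the catalogue from that comparison.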